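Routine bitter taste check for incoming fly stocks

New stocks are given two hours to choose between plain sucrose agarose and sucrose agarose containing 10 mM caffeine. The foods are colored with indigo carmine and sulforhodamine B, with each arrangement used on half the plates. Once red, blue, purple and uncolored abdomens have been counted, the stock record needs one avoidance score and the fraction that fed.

A fixed dye assignment is needed when a compound makes a dye less visible, as papaverine can with indigo carmine. This test uses caffeine, for which that problem has not been reported, so keep the usual swap.

1. Record colored flies divided by all flies, and retain plates reaching 50%, so that scores reflect adequate feeding.
2. Calculate (caffeine color − plain color)/(all colored flies, including purple), so that negative values always mean avoidance.
3. Average the two arrangements equally, because this cancels dye preference when both dyes remain visible.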